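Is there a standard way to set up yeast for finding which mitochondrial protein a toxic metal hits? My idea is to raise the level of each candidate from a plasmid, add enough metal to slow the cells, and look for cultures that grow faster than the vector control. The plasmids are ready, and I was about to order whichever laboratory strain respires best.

Order a mildly impaired strain too. Vigorous mitochondria may leave extra protein with nothing to contribute. With copper, surplus ferredoxin helps Hap1-defective BY4741, but the advantage disappears in W303 or after HAP1 complementation. Do not go further and delete antioxidant genes, because the surplus can then become useless or harmful. Support comes from just that protein and metal, so try your best candidate against empty vector in both backgrounds before screening. If only a robust host will do, use partial loss-of-function alleles and look for poor growth at a dose that hardly affects the wild type.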